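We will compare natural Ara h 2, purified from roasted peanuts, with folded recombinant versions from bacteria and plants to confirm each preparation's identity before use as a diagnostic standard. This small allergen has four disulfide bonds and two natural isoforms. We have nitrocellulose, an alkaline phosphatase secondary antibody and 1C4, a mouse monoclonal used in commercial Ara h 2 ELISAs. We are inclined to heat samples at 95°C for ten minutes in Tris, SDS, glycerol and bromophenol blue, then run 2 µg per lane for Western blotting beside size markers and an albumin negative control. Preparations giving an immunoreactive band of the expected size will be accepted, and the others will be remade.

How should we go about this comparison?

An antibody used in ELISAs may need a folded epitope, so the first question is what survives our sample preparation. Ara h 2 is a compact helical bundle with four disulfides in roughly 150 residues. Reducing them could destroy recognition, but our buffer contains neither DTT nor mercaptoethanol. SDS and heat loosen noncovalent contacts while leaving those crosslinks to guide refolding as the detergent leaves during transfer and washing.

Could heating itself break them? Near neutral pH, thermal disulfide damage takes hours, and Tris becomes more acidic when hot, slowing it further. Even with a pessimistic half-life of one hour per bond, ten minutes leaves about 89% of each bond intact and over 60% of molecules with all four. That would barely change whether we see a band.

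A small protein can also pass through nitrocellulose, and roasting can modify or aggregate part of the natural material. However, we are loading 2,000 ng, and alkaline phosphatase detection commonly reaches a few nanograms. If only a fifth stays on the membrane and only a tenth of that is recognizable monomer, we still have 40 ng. That margin rests on my guess that a tenth is recognizable. What if nearly every molecule from the roasted source presents its epitope poorly in this buffer? Generous loading would not rescue the band, and neither albumin nor a strong recombinant signal would explain its absence. Since a blank lane means remaking a preparation, we need conditions that work for the natural protein itself.

Arithmetic cannot supply those conditions, which had to be found by testing 1C4 experimentally. Recombinant Ara h 2 blots whether reduced or not, whereas the roasted peanut protein can stay invisible until its disulfides are opened. Support for this is limited and qualitative, and roasting has not been established as the reason.

We should add DTT to 75 mM before heating and base acceptance on those samples, looking for two natural bands around 16 to 18 kDa and tagged recombinants slightly higher. Unreduced aliquots, run several lanes away, will show whether our material has this dependence. I expect reduction to recover the natural signal, though I cannot explain why it does.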